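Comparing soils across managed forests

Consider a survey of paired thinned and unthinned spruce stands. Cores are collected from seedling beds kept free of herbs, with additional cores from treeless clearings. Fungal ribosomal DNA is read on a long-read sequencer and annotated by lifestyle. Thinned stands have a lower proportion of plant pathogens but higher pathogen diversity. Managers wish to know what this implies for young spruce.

Such figures arise by pooling DNA from fungi associated with everything growing near the core. Longer reads sharpen identification, but the pathogen category still combines parasites of trees with parasites of the mosses that weeding leaves intact. A decline in one abundant moss parasite could both lower the total and raise diversity through greater evenness.

Interpretation therefore begins with individual taxa. Divide each taxon's difference in mean proportion between stand types by the difference for the entire category. Confirm the identities and host ranges of the largest contributors. Then fit both paired models again, omitting first the dominant taxon and then all specialists on other hosts, and present every estimate.

An effect that disappears belongs to the omitted fungi, and bears on spruce only if they plausibly infect spruce. Abundance alone is no ground for dismissing them. Nor does absence from clearings establish a host, since clearings differ in microclimate and ground flora.

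How often mosses explain such patterns is unknown. Ground-cover records and separate sequencing of moss and spruce tissue provide a local check.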